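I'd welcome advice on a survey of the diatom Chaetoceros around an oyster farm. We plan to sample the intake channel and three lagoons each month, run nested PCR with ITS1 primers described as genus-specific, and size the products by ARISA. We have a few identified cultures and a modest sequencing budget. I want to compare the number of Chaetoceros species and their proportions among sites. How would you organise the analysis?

Spend the sequencing budget on identifying your common field peaks before you count any of them. Primers called genus-specific can amplify a relative at a plausible length. This happens with the PnAll primers for Pseudo-nitzschia in nested PCR on Alaskan seawater and sea ice, where a common 190 bp peak is Fragilariopsis oceanica. Counting it inflates richness and reduces every true species' proportion. Your primers may or may not behave similarly, so build your own size table.

Calibrate lengths against sequenced products and keep 1 bp resolution. Sort peaks into confirmed Chaetoceros, confirmed other genera and unassigned sizes, combining any that belong to one species.

Try the confirmed-only calculation first: count the confirmed Chaetoceros species and divide each one's signal by their summed signal. Then use all peaks and compare. If the values and site differences hardly change, either calculation supports the same conclusion.

Unassigned peaks could include real Chaetoceros, so describe your figures as covering confirmed species. For each site, publish the non-target and unassigned shares of total signal next to them.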